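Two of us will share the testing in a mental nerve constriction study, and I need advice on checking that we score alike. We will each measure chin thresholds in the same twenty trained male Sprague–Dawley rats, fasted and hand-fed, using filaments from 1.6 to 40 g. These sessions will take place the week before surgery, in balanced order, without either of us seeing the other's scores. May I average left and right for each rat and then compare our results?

The detail that matters is that your sessions come before surgery. Both mental nerves will be intact, so the two sides are equivalent places to measure the same animal's sensitivity, and averaging them is fine.

Combining or comparing sides becomes misleading after one mental nerve is constricted. In fasted, hand-fed rats, the uninjured side's threshold then rises while the injured side's stays stable, and each has to be followed against its own baseline and shams. That rise might involve reward-driven pain inhibition or a general dulling after injury, but either account requires the constriction. Hand-feeding alone does not produce it. Your filaments also already cover chin thresholds, which lie near or above 15 g.

Go ahead with the ordinary agreement analysis. Average the left and right log thresholds to obtain one value per rat for each tester. Plot the difference between testers against their mean, and report the mean difference as your bias, with limits of agreement at 1.96 standard deviations of the differences on either side of it.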